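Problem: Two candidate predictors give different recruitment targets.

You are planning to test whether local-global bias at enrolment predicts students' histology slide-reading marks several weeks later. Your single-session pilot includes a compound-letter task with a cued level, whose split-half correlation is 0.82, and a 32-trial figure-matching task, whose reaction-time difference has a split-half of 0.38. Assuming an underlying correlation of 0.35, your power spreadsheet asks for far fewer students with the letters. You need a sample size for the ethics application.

Likely cause: The spreadsheet counts everything consistent within a session as lasting. Temporary states probably contribute to both halves of the letter task, and its bias usually retests around 0.3-0.4. Matching without an instructed level can retest around 0.6-0.7, including its reaction-time score. The apparently economical predictor may therefore need more students.

Remedy:

1. Replace the reliability inputs with retest forecasts based on design, initially 0.35 for letters and 0.65 for matching. This change matters most.

2. Do not cap the matching forecast at its corrected split-half. The correction R = 2h/(1+h) turns 0.38 into 0.55, but with so few trials and a modest pilot, that could be off by 0.2 or more.

3. Recalculate recruitment. If marks depend on the lasting part of bias, the expected correlation is roughly 0.35 × √(retest), ignoring error in the marks. That gives 0.21 for letters and 0.28 for matching. For 80% power at two-sided 0.05, N = (2.8/atanh(r))² + 3, or approximately 180 versus 100 students. Unreliable marks raise both numbers.

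4. Repeat the pilot across your intended interval, interleaving 32 single-match with 32 free-choice trials. Support for the matching reaction-time forecast is limited, so confirm it before fixing the target.

5. Score single-match trials as median correct local minus global time, and free choices as the mean of +1 for global and −1 for local. For letters, inspect every level-by-congruence cell, since accuracy below 0.6 can mean someone answered the wrong level.

6. Bootstrap students for split-half and retest intervals, and estimate stability as retest/√(R₁ × R₂). If matching retests at or above its low split-half, add trials. Extra letter trials will not repair low stability.

7. Correlate the scores. Expect matching speed bias to track preference but barely relate to letter bias. Name the specific task in your application, and update N using its measured retest.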